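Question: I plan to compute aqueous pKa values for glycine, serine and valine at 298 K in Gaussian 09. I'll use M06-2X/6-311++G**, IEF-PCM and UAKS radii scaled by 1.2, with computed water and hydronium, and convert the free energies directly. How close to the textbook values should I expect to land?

Best answer: You are subtracting energies of differently charged species, each inside an artificial wall, with no calibration afterwards. Electron clouds don't stop at walls, and when one state overflows more than another, errors in treating the overflow need not cancel.

Your anions and zwitterions overflow their cavities most. That alone doesn't give the sign of the error, but this setup is known to run high, probably for that reason. Don't be surprised by an excess of about two units, which you could easily blame on your geometries.

You can trim about 0.5–1 unit from the root-mean-square error with D-PCM and explicit escaped-charge compensation. Run all single points, including water and hydronium, with `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, adding `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Keep your present basis, as a larger one usually does worse, and don't omit `ICOMP=4`, or you will lose the gain.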